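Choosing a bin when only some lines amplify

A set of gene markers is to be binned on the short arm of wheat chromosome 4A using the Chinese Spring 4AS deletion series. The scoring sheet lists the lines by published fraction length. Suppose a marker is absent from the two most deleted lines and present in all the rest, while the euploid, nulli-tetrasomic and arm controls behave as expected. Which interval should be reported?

Report the interval between the breakpoint of the second line, which lacks the marker, and that of the third, which retains it.

Published fraction lengths do mislead on the long arm of this chromosome. Several distal 4AL breakpoints are out of order, and lines with identical values differ in marker content. In addition, line 4AL-13 retains sequence from near the tip, so a band in that line alone can make a distal marker look proximal. Long-arm work therefore needs the breakpoint order worked out from marker patterns across the panel.

Your lines are broken on the short arm, where dense marker patterns agree with the published order. The pattern you describe is also just what nested terminal deletions produce: once the marker appears, every line with more of the arm retains it. There is no need to rebuild the order or add assays. Keep the sheet as it is, record the bin between the second and third breakpoints, and move to the next marker.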